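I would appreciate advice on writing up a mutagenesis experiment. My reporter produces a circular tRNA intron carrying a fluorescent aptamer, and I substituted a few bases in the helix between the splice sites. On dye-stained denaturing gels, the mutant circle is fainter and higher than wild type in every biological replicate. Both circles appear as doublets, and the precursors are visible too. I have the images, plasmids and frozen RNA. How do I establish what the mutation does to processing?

Get junction sequences before you say anything about cut position, and measure efficiency as a separate question. Reading the higher band as a longer product can invent a splicing defect. Circles may remain structured in urea, so substitutions can reproducibly slow them with the junction intact, and one junction can underlie a doublet. The endonuclease is also thought to place its cuts largely by measuring from the tRNA body, so yield can fall while the sites stay put.

1. Predict both circles assuming normal cuts. Include the intronic substitutions, which end up in the circle and may affect folding.
2. Reverse transcribe each RNA and amplify with divergent primers. A ladder spaced by the circle's length supports circularity, because the reverse transcriptase can travel around repeatedly.
3. Sequence the junctions and align each to its own precursor. This is the deciding step. Extra exon bases or absent intron bases indicate changed boundaries, while identical junctions argue against them regardless of mobility. Sequence several clones or each excised doublet band, since bulk reads can miss minor products.
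4. Calculate circle signal / (circle signal + precursor signal) within each lane, across your replicates. Compare both species with a loading control too, because an unstable precursor inflates the fraction.
5. Transcribe both precursors in vitro and run them on a gel. Stain with aptamer dye, then a total RNA stain, and divide the first signal by the second. A lower ratio in the mutant suggests aptamer misfolding, which confounds your efficiency estimate.

Meanwhile, write that the mutant migrates more slowly for an undetermined reason. Even "consistent with altered cleavage" favors something untested. If the junctions match, report no detected change in splice sites and offer conformation or modification as the leading possibilities.

Neither explanation is established, and evidence on how common or large these shifts are is thin. Other mutations may really move a cut, so sequence every construct that shifts.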